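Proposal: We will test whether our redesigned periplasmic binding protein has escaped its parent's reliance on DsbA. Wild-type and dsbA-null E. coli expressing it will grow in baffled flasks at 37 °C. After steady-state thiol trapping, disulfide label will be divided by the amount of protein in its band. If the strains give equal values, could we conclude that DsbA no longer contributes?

Review: Unequal expression is the obvious objection, but dividing by protein amount deals with it. My concern is that you remove one contributor and inspect only the completed job, which a substitute could have finished. A fragment of the protein Alix, for instance, still captures its partner Gag with one contact broken, because a second contact holds.

Your flasks offer such a substitute. With ample oxygen, some DsbA substrates form disulfides without it, probably by air oxidation, however well aeration is matched. Yours might, and you would credit the redesign with independence that the shaker supplied.

Please add both strains in completely filled, sealed 15 mL screw-cap tubes, retaining the aerated pair. Acid-trap immediately on opening, and confirm that the mutant's OmpA loses much more label in tubes. If your protein also loses label only in the mutant, report dependence under oxygen limitation, without claiming a requirement in air.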